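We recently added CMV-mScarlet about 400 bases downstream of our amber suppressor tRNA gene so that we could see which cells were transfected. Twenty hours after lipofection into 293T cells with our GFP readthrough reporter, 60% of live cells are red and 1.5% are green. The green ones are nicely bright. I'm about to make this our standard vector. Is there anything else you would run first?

Run it against the original marker-free plasmid, matching copies and topping up with promoterless DNA. Compare green cells as a percentage of all live cells. Strong Pol II activity can depress Pol III output from the same molecule, so your 1.5% may be severalfold below what this tRNA can achieve. Abundant red cells and bright green ones are both compatible with that loss.

The effect has not been widely tested, so let this comparison guide you. If the original wins, supply mScarlet on a second plasmid and verify recovery. Turning the cassette around probably won't rescue it.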